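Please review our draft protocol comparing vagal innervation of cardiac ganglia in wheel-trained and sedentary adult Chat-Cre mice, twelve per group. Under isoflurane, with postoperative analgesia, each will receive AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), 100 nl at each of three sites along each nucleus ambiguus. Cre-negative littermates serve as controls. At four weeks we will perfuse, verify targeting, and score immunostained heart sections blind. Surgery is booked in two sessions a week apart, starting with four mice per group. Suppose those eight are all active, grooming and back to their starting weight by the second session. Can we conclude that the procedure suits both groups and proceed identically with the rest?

Each side of the medulla receives 300 nl, or 6 × 10⁹ vector genomes. Some will escape into blood or cerebrospinal fluid and could reach the cholinergic neurons of the cardiac ganglia, but the whole dose is well below usual systemic doses, and labelled cell bodies would be visible in the heart sections. Spread to the dorsal motor nucleus would likewise show when targeting is verified.

The vector that stays on target will be expressed in more than cardiac neurons. Nucleus ambiguus also contains the cholinergic motor neurons of the larynx, pharynx and oesophagus, and bilateral injection leaves no untreated side to compensate for injury. Damage from the pipette, injected volume or swelling should appear within days, so normal activity and recovered weight at one week argue well against serious surgical harm.

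The protein follows a slower course. After Cre recombination, CAG-driven tdTomato accumulates for roughly three to four weeks. Although it is usually tolerated, very strong expression from high-titre AAV can injure neurons and provoke inflammation. Here that could mean impaired swallowing, aspiration or airway obstruction beginning well after the second session, with any airway limitation potentially mattering more in runners. Milder injury could reduce running or remove the very cardiac terminals being counted. Cre-negative littermates cannot exclude this, since they make essentially no tdTomato.

Whether this preparation is toxic at this dose is uncertain, but the schedule would commit the remaining sixteen mice before the answer could emerge. Waiting costs about a month, and staggering their training can keep its duration matched.

Recovery at one week therefore supports the surgery but leaves a real risk of delayed bilateral motor neuron injury. The second session should be postponed until the first eight reach four weeks, with weight and breathing monitored against humane endpoints and their brainstem sections examined for neuronal loss and gliosis. The rest can proceed identically if both are clear, and otherwise the dose should be lowered.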